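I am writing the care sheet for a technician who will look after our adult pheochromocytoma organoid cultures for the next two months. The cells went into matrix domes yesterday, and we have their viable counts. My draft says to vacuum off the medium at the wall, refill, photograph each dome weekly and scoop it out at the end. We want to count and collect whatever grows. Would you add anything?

Rewrite the sheet to cover the entire well. From around the second week's end, organoids may grow beyond the gel, where your photographs would miss them and suction could remove them. What remains inside can knit together and condense into a misleading lump. Have the technician scan the full floor and dome today and weekly, since this behaviour is only sparsely documented. Replace vacuuming with gentle pipetting from a bare patch, and check that liquid before disposal. Harvest the medium and floor washings first. Log and collect any lump separately, outside the organoid total.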